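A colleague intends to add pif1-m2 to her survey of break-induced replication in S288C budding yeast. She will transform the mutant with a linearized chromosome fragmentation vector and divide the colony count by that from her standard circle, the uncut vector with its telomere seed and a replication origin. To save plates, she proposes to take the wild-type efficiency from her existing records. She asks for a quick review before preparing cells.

Both the denominator and the reference need changing. Her circle requires no repair, yet it can produce no colonies at all in pif1-m2, leaving her unable to calculate an efficiency. A reduced count would be misleading too, because it raises the ratio and could conceal poor repair. The telomere seed is the likely culprit, although another feature of the plasmid could be responsible.

She should use pRS416, which has the vector's URA3 marker, lacks the seed and does transform this mutant. From each batch of competent cells, one portion gets 100 ng of linearized vector and another gets 100 ng of pRS416. She then divides the first colony count by the second.

The more tempting mistake is to make that change only for the mutant. Wild-type efficiency comes out differently with the two controls. Since a better-transforming control lowers every ratio, setting new mutant values against her old records could manufacture or exaggerate a defect. I would approve the plan once it includes wild type measured afresh with pRS416.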